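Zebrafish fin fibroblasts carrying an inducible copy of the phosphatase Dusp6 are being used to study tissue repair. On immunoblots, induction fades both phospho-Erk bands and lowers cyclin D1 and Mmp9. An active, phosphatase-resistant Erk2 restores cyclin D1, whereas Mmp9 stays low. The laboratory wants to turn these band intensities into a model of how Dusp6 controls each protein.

Two Erk bands faded, but only one kinase was replaced. To see why that matters, approximate an output as

Y = b + w₁a₁ + w₂a₂,

where a₁ and a₂ are the Erk1 and Erk2 activities, each w is that isoform's influence, and b covers other inputs.

Suppose induction takes both activities from one to zero and changes b by Δb. Restoring Erk2 leaves

Y(rescue) − Y(untreated) = Δb − w₁.

The remaining deficit could thus reflect another pathway or Erk1. Replication sharpens this difference without separating its terms, and cyclin D1 cannot help because it has its own weights.

We must therefore measure the weights directly. Without induction, knock down each isoform, verify that the other survives, and blot both outputs. Each drop estimates the corresponding w. Redundancy breaks this additive approximation, so combine ineffective knockdowns.

Two distinct pan-Erk inhibitors should reveal the joint contribution, while depleting Dusp6 during induction tests dependence on the shared regulator. If these agree and Mmp9 follows Erk1, that route is probable, and active Erk1 should rescue it. Failure with both isoforms restored instead favors Δb, a separate pathway.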